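A virologist would naturally assume that more of HIV's structural protein in culture fluid means more particles. Yet a drug that keeps the protein off membranes can raise the total while particle release collapses. Unassembled protein probably escapes in soluble form, and the antibody assay counts it too.

An exercise physiologist may likewise score hydration as drink swallowed minus urine passed. That treats water lost in stool as retained, flattering concentrated milk drinks that are poorly absorbed. Both measures merge two fates of a substance, and the treatment alters how much meets each fate.

**Worked case**

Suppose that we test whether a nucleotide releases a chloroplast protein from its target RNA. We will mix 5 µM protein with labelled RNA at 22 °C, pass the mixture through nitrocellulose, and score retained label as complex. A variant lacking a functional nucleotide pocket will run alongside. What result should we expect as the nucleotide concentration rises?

The filter also merges two fates, and any unwanted material it holds will inflate the estimate. Soluble complex is the counterpart of viral particles or absorbed water, while aggregated RNA is the counterpart of loose protein or stool water. Retention could therefore fall with dose, in the wild type alone, whether the nucleotide weakens binding or improves solubility. Attributing it all to release could invent a regulatory switch.

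In DNA gel shifts, a ligand can free probe by preventing nonspecific precipitation while barely changing affinity. A pocket variant cannot distinguish this from release, because both need the pocket. For this RNA protein, it is a suspicion to test.

Unlike a gel, the filter offers no separate band for complex, so separate the material beforehand. Compare supernatant label before and after centrifugation, with and without nucleotide. Solubilization should appear as a smaller loss with nucleotide. Then measure Kd in cleared solution with no nucleotide, saturating nucleotide and a nonbinding analogue. Accept weakened binding only if the shift clearly exceeds replicate uncertainty and the analogue's effect.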